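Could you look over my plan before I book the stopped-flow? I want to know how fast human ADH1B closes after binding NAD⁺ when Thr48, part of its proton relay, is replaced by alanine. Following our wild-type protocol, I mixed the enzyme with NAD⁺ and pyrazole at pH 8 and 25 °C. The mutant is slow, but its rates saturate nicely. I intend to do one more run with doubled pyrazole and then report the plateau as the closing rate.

Spend that booking on chemically different traps: trifluoroethanol, which deprotonates without forming an adduct, and caprate, which arrives ionized. Bound pyrazole must give up a proton and bond to NAD⁺, and your substitution could make that the bottleneck. Doubling its concentration cannot speed a reaction inside the complex, so an unchanged plateau would settle nothing.

1. Mix enzyme, near 2 µM sites, against NAD⁺ plus trap. Try 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol first, and titrate the other traps too. Treat wild type identically.
2. Excite at 295 nm and record quenching at 320–340 nm.
3. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where A is NAD⁺ and L is trap.
4. Compare k_lim and k_lim/K_A with wild type. Provided traps bind after closure, they all share its rate constants, and a deficit with only one implicates that ligand. Agreement would vindicate your protocol.
5. Extract closing and reopening constants by globally fitting the quickest trap's full traces to the mechanism.

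Present these as model-dependent estimates, because that trap may still contribute some delay.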